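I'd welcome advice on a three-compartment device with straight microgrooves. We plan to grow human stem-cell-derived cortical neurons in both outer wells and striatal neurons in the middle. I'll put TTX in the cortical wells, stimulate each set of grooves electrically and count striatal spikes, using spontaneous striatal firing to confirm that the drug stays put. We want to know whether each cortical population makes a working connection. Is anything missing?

A quick run could label a working connection as absent. In dense mouse hippocampal cultures with asymmetric channels, upstream TTX removes most responses to channel stimulation despite counterflow, probably by blocking axons inside the channels. The downstream spontaneous rate stays normal, so your control would miss it. Upstream glutamate antagonists preserve downstream spiking, although that evidence involves younger cultures and a different measure. Your cells and geometry differ, so check in your own device.

In one culture, stimulate at baseline, after a sham exchange, with 50 µM CPP plus CNQX in the cortical wells, and finally with TTX added on top. Keep the middle well about 2 mm higher and skip 20 minutes after each change. At every stage, count both network responses and spikes 10–300 ms after the pulses, and inspect residual cortical firing.

A drop under the antagonists would suggest leakage or a need for cortical bursts, while a drop only after TTX favors using the antagonists. Run this sequence before scoring any connection as missing.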